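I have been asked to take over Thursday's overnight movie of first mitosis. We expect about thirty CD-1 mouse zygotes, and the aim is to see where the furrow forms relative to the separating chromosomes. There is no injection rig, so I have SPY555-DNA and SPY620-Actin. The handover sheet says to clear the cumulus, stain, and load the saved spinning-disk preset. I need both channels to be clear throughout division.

Nothing on that sheet takes off the zona pellucida. I would have expected small dyes to pass straight through, yet zygotes reportedly stain far better without it. That comes from a single lab, with no figure attached, but I would sooner try it than risk division by turning up the lasers.

I'll put a few at a time into acid Tyrode's, pull them out the moment the coat disappears, and rinse gently through several KSOM drops. Then they get 1.5 hours in 500 µL of oil-free KSOM at 37°C in humidified 5% CO₂, with the DNA dye at 1:1,000 and the actin dye at 1:2,000. I'll mount them in 1:1,500 of each and add oil last.

I can't trust the preset either, since it could clip brighter chromosomes and waste light. I'll reset it on stripped spares, allowing for condensation. Intact siblings imaged at matching, unsaturated settings will give me a background-subtracted brightness ratio for each dye. I also want unstained embryos, with and without zonae, to check timing and cleavage.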